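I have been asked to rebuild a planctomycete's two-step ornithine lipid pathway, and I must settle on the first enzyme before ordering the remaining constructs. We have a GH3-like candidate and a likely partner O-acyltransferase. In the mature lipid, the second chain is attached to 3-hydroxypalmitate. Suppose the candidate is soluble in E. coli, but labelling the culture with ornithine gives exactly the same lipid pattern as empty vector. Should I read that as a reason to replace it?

I should read it as unresolved. Soluble protein does not tell me that the host supplies its substrates. Singulisphaera OlsH can leave no detectable product in E. coli and still acylate ornithine in supplemented lysate. The evidence for that blank is thin and its cause unknown, but my candidate could behave likewise.

I will compare candidate and empty-vector lysates, supplying labelled ornithine, ATP, Mg²⁺ and detergent-dispersed fatty acid. After 30 minutes at 30 °C, I will extract the lipids for thin-layer chromatography.

My instinct is to supply only 3-hydroxypalmitate, since the pathway needs it. However, OlsH gives much less signal with hydroxy acid than with ordinary saturated acids, so I need a separate palmitate reaction too. A strong palmitate spot beside a faint hydroxy-acid spot would show activity, without establishing the natural substrate.

For rebuilding the pathway I must use 3-hydroxypalmitate, because its hydroxyl accepts the second chain. I would run that reaction, then add partner lysate for another 30 minutes.

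If either acid gives candidate-dependent product, I keep the gene. If neither does, I try other substrates and a known active enzyme before replacing it.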